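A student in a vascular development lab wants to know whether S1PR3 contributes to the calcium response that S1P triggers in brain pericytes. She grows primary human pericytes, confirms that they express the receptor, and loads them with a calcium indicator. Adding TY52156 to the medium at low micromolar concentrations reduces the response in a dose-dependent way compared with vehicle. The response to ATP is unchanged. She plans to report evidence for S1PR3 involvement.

**1. When would the S1PR3 label on TY52156 be a poor guide to its target?**

It can mislead when the drug is taken outside the mammalian systems in which it was characterized. In zebrafish embryos bathed in 100 µM, it appears to block S1pr1 selectively. An antagonist for that setting should be chosen by testing which fish receptors' overexpression phenotypes it rescues.

**2. Does that concern apply to her experiment?**

It does not. Her cells are human, so their receptors are the kind the label describes. The drug also reaches them directly from the medium at customary culture concentrations. She has no reason to reassign the effect to S1PR1 or to set up an embryo rescue panel.

**3. How should she proceed?**

She should express each baseline-subtracted calcium peak as a fraction of the vehicle response, plot it against dose across independent cultures, and report support for S1PR3 involvement. The preserved ATP response argues against general suppression of calcium signaling. As with any inhibitor, receptor knockdown would strengthen the conclusion.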